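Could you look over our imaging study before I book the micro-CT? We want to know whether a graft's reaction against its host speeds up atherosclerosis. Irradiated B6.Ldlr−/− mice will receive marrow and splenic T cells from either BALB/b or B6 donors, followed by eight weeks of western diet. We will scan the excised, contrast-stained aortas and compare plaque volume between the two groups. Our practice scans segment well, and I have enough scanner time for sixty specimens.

Your two groups will build their plaques with macrophages from different strains. BALB mice resist atherosclerosis and B6 mice are prone to it, and marrow apparently transfers some of that difference. BALB/b grafts could therefore give smaller volumes even while their T cells worsen disease, however good the scans are.

Divide the sixty slots into four concurrent groups, giving each donor's marrow with and without its own T cells. Marrow alone provokes little graft-versus-host disease in mice, so it supplies a baseline with matching genetics.

For each donor, calculate D = mean volume with T cells − mean volume without them. The BALB/b D is your main result and should be positive. The B6 D should be near zero, and only checks that the effect requires a mismatch. Test their difference as the donor-by-T-cell interaction.

Scan both root and whole aorta, and measure cholesterol fractions, since alloreactivity may act through lipids. Findings vary between laboratories, so confirm the effect and group size in a pilot.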